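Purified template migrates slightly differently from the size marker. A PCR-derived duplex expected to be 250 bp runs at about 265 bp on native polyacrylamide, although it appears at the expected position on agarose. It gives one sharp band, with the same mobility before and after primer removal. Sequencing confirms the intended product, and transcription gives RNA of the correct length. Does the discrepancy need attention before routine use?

No, the template is fine for routine use. Mobility on native polyacrylamide depends on shape as well as length, and a duplex with slight intrinsic curvature, often from runs of A or T, can easily run 6% larger than its true size. Agarose is much less sensitive to this, which fits what you see.

The sequence and RNA length establish that you have the right product, while the single sharp band, unchanged by cleanup, argues against a mixture or a primer artefact.

Record that it runs at about 265 bp, along with the gel percentage, temperature and ladder, since each can alter the apparent size. Keep an aliquot of this batch to run beside future preps, as it will be a better reference than the marker.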